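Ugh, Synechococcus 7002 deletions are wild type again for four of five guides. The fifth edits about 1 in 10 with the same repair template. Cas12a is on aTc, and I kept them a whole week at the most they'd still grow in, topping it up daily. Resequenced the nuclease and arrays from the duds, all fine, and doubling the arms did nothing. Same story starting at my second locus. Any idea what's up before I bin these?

Don't bin them yet. I suspect the dose, because aTc they still grow in may give too little Cas12a for weaker guides. 7002 carries several chromosome copies, so an occasional cut gets repaired from an intact one, and only your best guide cuts enough to favour the deletion. That would also explain the second locus and why longer arms didn't help.

Cells may briefly survive far more than they can grow in. Give fresh, uninduced cultures about five times the growth-arresting dose for one doubling, provided the nuclease-free parent tolerates it, then wash and plate without aTc. This may not work for Cas12a in a polyploid, so compare survival and deletion frequency with your usual induction.

Alongside, spot dilutions of the duds, the good guide and a nontargeting control on no aTc, your current dose, and about three and ten times that.

- If only targeting strains die at higher doses, that's the selection you want. Plate plenty of fresh, uninduced cells at that dose and screen the few survivors.
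- If the control dies too, Cas12a or aTc is toxic. Stay with pulses if the parent grows.
- If the duds never die and pulsing gives nothing, suspect weak guides or fading inducer. aTc breaks down in light, so daily top-ups may not hold the level. Try dimmer or red light, then new spacers with TTTV PAMs.

Also run a junction-specific PCR on the old and pulsed cultures, since a few deleted copies could be hiding among wild-type ones. Restreak positives on a tolerated aTc dose until an internal PCR is negative. Meanwhile, take the 1 in 10 guide forward, and if locus two won't budge, use an antibiotic cassette and segregate it.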